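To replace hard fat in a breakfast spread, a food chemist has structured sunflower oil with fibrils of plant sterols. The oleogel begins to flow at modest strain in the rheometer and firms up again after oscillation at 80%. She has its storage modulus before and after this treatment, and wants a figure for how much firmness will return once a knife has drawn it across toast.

Start from shear strain, which is displacement divided by thickness. Moving a knife just 3.5 mm over a 0.5 mm layer already gives 700%.

Next, recovered stiffness comes from structure that survives plus structure that rebuilds. Flow requires only that enough connections give way, so G″ exceeding G′ cannot show how much was destroyed. If surviving fibrils reconnect easily but badly broken ones do not, recovery can be nearly total at 80% and slight under a knife.

Recovery must therefore be measured as a function of strain: R(γ) = 100 × G′ after rest / original G′. The denominator stays fixed so that cumulative losses remain visible.

Take a baseline in the linear range, then apply 100%, 200% and so on to 700%, each for 3 minutes with 30 minutes of gentle probing afterwards. To separate amplitude from history, cycle fresh portions at 100% and 700% on identical schedules. Rely mainly on the higher strain, checking low values at another gap for slip.

This mechanism is probable rather than proven, and those fresh portions will show whether sterol gels are vulnerable.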